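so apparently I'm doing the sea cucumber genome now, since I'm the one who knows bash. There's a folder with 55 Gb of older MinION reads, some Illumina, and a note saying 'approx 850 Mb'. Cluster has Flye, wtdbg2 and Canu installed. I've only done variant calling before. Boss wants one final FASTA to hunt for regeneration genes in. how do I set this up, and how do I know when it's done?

You have about 65× coverage, which is enough. I'd use Flye, since Canu is much slower and wtdbg2 tends to lose more sequence.

1. Check reads with NanoPlot and trim the Illumina with fastp.
2. Run Flye with --nano-raw, allowing 32 cores, roughly 500 GB RAM and several days.
3. Polish with Medaka, matching the basecaller model.
4. Run purge_dups, since sea cucumbers are highly heterozygous and leftover haplotypes mimic gene duplications.
5. Polish twice with Illumina using NextPolish, then screen contaminants with BlobToolKit.

You're done at roughly 850 Mb, over 90% complete metazoan BUSCOs, under 5% duplicated, and Merqury QV around 30. If it falls short, try wtdbg2 twice, with ordinary (-p 0 -k 17) and homopolymer-compressed (-p 19 -k 0) k-mers, which can recover different genes. If their BUSCO gene lists differ, combine them with quickmerge, repeat steps 3 to 5 and compare with Flye. Keep every assembly, and search those and the reads before calling any gene absent.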